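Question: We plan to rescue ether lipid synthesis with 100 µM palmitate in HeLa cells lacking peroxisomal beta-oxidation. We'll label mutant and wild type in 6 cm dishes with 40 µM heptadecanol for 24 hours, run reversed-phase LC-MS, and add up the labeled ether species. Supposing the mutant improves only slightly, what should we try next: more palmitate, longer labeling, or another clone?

Best answer: All three options keep the step where different species become one number. Whenever only some members of a collection respond, pooling makes a strong, selective effect look weak and widespread. In mouse cortex, neurons well driven by touch add that response to one evoked by light, while other neurons fall short of the sum. The reason is unknown, but an average would wrongly suggest that all are mildly suppressed.

Your collection includes phosphatidylethanolamine (PE) and phosphatidylcholine (PC). Under your conditions, the mutant regains nearly all its ether PE labeling, while its ether PC doesn't budge. A slight overall gain could thus send you off optimizing a rescue that already works. Palmitate also markedly lowers wild-type ether PC labeling, so part of any narrowing between genotypes comes from the reference falling.

Reanalyze the same files by head group first. Take PE(O-39:7) as your measure of rescue, and list PC(O-37:4) separately. Divide each area by that of its standard, PE(14:0/14:0) or PC(14:0/14:0), multiply by the standard amount, and divide by milligrams of protein. Include dishes without heptadecanol now, so that you can subtract their values. Then ask how far the mutant's PE marker rises, and where it lands relative to untreated and supplemented wild type.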